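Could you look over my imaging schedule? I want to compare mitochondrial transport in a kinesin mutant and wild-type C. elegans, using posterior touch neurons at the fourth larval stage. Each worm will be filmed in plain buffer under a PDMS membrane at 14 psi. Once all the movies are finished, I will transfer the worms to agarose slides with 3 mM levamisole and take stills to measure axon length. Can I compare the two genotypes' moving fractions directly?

You can. Levamisole is a concern when it is present during a transport recording. In these cells at this stage, 3 mM makes the moving fraction about twice what it is under a membrane alone, so a movie of a treated worm cannot stand in for an untreated one. Your worms first meet the drug after the last movie has been saved. It cannot affect movement already recorded, and the stills serve only to measure length.

Analyze the movies in the ordinary way. Choose the same stretch of axon in both genotypes and apply a single movement threshold. Make sure that body jitter falls below it, and that dim, small mitochondria are as easy to follow in the mutant as in the wild type. Divide the moving count by the total count in each worm, then compare genotypes with the animal as your unit. Give anterograde and retrograde speeds as separate results.

You need no extra drug control or correction, so run the schedule as written.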